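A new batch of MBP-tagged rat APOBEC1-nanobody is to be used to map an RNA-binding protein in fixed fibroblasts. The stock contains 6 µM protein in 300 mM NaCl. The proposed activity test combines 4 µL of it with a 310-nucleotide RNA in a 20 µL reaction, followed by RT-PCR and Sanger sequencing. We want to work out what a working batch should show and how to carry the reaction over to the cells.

Edited molecules read as T and unedited ones as C, so sense-strand peak heights give the edited fraction, f = T/(C+T). Noise hides values below roughly 0.05–0.10. Under favorable conditions, f reaches only about 0.25 overnight, so a severalfold slowdown leaves a blank trace. Either 75 mM NaCl or cooling to 25 °C can do this, which argues against physiological buffer.

We therefore aim for about 20 mM NaCl, where

final salt = Σ(stock salt × added volume) / reaction volume.

The proposed protein addition alone gives 300 × 4/20 = 60 mM. Concentrating it to 18 µM lets 1.33 µL supply 1.2 µM enzyme and 20 mM NaCl. Add 0.1 µM RNA, 20 mM Tris pH 7.5, 5 mM DTT and RNase inhibitor, counting any further salt, and incubate for 16 hours at 37 °C.

Because inhibition is reversible, it also provides a switch. Bind and wash the fibroblasts in ice-cold PBS, rinse twice in cold low-salt buffer, then warm to 37 °C overnight.

The threshold is uncertain and laboratories disagree, so test 20, 50, 75 and 150 mM with a no-enzyme control.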